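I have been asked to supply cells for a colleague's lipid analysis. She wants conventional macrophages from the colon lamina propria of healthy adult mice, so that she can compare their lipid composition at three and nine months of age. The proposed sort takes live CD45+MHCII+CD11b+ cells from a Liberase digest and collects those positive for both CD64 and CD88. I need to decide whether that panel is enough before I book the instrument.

Conventional colon macrophages carry CD64 and CD88, whereas the colon's atypical macrophages and CD14+ dendritic cells carry neither. Those two subsets cause trouble when someone collects the CD64− dendritic cell gate, where CD14 and CD26 are needed to tell them apart.

Here I am selecting for CD64 and CD88, so neither subset will enter my tube. My colleague wants only conventional macrophages, so leaving the atypical ones behind loses nothing she needs. Adding CD26 would not change what I collect. I will book the sort with the proposed panel.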